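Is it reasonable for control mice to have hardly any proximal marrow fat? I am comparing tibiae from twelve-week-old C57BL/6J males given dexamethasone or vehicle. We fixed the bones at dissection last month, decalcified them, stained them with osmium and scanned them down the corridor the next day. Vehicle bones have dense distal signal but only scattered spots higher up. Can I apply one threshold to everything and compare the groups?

Yes, you can. Young males of this strain normally carry little proximal marrow fat, whereas the distal tibia fills with fat early in life. Your controls fit that pattern.

A lean proximal region can be misleading in tibiae that have been kept for years and flown. Their cortex may rupture and release marrow while the distal end still looks fine, although the separate roles of storage and flying are unsettled. Yours went from dissection to a scanner in the same building within weeks, so that concern does not apply, and sparse signal alone gives you no reason to discard anything.

Outline the marrow cavity with your usual visual checks. Take the proximal region from the growth plate to the tibia-fibula junction and the distal region below it. Use the same osmium threshold throughout, and multiply the number of positive voxels by voxel volume to get fat volume. For a percentage, divide by that region's marrow volume and multiply by 100. Then compare dexamethasone with vehicle using all your mice, reporting proximal, distal and total values.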